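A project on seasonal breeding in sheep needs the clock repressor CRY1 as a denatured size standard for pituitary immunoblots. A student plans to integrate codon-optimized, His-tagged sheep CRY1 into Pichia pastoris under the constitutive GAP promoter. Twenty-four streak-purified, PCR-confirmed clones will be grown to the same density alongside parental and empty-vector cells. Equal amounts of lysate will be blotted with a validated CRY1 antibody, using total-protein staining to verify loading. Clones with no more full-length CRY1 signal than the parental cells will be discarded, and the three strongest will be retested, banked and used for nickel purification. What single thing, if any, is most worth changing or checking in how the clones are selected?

I need to work out how demanding the end use is. A standard lane takes perhaps 1 to 10 ng of CRY1, so 10 μg would supply at least a thousand lanes. A liter of dense Pichia culture contains grams of protein, and even if CRY1 were only 0.01% of that, there would be hundreds of micrograms before purification. The screen only has to find a modest producer of the right polypeptide.

Could it pick out a false one? A cross-reacting yeast protein near 66 kDa would also appear in the parental and empty-vector lanes. Loading differences are covered by the total-protein stain, and matched culture density limits variation in GAP activity. Mixed colonies are dealt with by streaking. Remaining blot noise might swap the third and fourth best clones, but either would make enough, and the retest should catch a spurious winner.

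I wonder next whether the strongest clones could be the troublesome ones. High expression may favor aggregation, but folding, cofactor binding and repressor activity are irrelevant to a denatured standard, and nickel resin works in urea. Constitutive expression might select for loss of extra copies during growth. However, these are integrated constructs that will be retested and banked, and a flask culture adds only ten to twenty generations. Even a severalfold fall in yield would leave plenty.

That leaves size and the tag. Scoring only full-length signal avoids rewarding degradation products. A His tag adds about 1 kDa, a small and predictable offset for a protein this large. The CRY1 antibody does not show that the tag is intact, but it is encoded in the same reading frame, and the first nickel purification will test it directly.

I see little risk that this selection yields an unusable clone, and nothing worth changing or adding. The student should go ahead as planned.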